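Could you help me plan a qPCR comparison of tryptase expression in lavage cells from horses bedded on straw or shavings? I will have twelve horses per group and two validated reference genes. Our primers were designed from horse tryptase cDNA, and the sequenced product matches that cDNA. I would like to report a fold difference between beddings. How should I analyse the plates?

Ordinary relative quantification will do. Tryptase identity becomes a concern when horse lavage reads take their names from a genome annotation, since a likely tryptase appears as RET in one or more EquCab3.0 annotations. Your sequenced product already establishes what you are measuring, independently of any gene symbol.

Run a dilution series for each assay to confirm that the efficiencies are similar and near 100%. Spread both bedding groups across the plates, use technical triplicates, and include controls without template and without reverse transcriptase.

For each horse, subtract the mean Cq of the two reference genes from the tryptase Cq to obtain ΔCq. Compare these values between groups, with the horse as the unit of replication. Subtract the shavings mean from the straw mean to obtain ΔΔCq, then calculate the fold difference as 2^(−ΔΔCq). Present differential cell counts alongside it, because a larger share of mast cells can raise the signal.

Report the result as tryptase expression on straw relative to shavings, with its confidence interval.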